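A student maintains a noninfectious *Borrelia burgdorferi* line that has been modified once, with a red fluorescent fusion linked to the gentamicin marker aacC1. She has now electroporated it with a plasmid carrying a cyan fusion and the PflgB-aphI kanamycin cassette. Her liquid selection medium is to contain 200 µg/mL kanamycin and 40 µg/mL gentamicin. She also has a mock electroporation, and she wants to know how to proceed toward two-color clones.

Select at the planned standard doses, 200 µg/mL kanamycin and 40 µg/mL gentamicin.

**Question 1. When would that pair of doses be inadequate?**

It can fail when the recipient already has PflgB-aphI and gentamicin is the new drug. That cassette can make cells about four times as tolerant of gentamicin, letting them multiply at 40 µg/mL without taking up anything. Such a recipient calls for 80 µg/mL or more, tested on it before transformation.

**Question 2. Why does this student need no adjustment?**

Her markers arrive in the opposite order. The resident gene is aacC1, which does not appreciably protect against kanamycin. Cells that missed the plasmid are therefore stopped by the normal kanamycin dose, while gentamicin merely maintains the earlier construct.

**Question 3. How should she interpret cultures that grow?**

She should treat them as likely transformants, provided that the mock culture stays negative at the same cell density for the whole selection. Routine PCR for the cyan construct then confirms the clones, and she can move on to imaging.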